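At 30 mM, D-serine still cannot feed yeast that need L-serine, yet it prolongs the survival of non-dividing cultures. Nobody knows why. Anyone who adopts it as the sole inactive control will therefore underrate how much L-serine extends life.

Salt-only artificial saliva looks just as innocent as a carrier for product extracts. Nevertheless, it drives oral cell monolayers to release the inflammatory messenger IL-8, also for unknown reasons, and can obscure a product's effect. Both controls are trusted for what they lack, and both move the readout anyway.

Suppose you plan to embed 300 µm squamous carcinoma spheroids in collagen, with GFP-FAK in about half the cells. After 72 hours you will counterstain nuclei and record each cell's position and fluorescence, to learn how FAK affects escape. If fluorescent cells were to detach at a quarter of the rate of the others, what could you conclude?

Here too a group is presumed unaffected because it lacks an ingredient, and any activity it has will be charged against the treatment. The non-fluorescent cells are that group, although they share contacts, matrix and medium with expressers. Unlike D-serine, which is weaker than its partner, they can show the stronger response. With FAK, they form most of the escaping population. An effect on neighbours is suggested, but the evidence is largely qualitative and transgene loss has not been excluded.

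You could conclude only which cells leave more often. Reading the ratio as suppression by FAK could reverse the true effect of transfection, so establish the direction as follows.

1. Grow separate reporter-only spheroids of equal size and transfection efficiency.
2. In both cultures, divide detached cells by cells counted, for the whole population, the positives and the negatives.
3. Subtract each control value from its test counterpart, per independent transfection. Do not substitute a ratio of internal ratios.
4. State the overall difference first, followed by those for positives and negatives.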